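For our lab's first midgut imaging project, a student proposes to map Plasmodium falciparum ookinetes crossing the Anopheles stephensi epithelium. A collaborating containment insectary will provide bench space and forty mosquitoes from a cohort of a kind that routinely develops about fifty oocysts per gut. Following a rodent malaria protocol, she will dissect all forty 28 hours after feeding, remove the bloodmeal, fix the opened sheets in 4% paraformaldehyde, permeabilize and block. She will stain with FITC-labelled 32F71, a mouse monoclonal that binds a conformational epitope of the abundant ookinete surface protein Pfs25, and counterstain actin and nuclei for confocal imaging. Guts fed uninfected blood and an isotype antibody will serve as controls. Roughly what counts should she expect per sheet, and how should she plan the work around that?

Fifty oocysts means at least fifty successful crossings in a typical gut, so let's see what could separate that from her count. The borrowed timing might, but as I know this parasite, invasion runs from roughly 24 to 36 hours, so 28 is reasonable. Removing the bloodmeal discards ookinetes still in the lumen, though those aren't the ones she wants. Allowing for late arrivals, I'd guess a handful to a few tens will physically be in each sheet.

Will she see them, though? Permeabilization should give the antibody access, and Pfs25 is abundant. Fixed gut glows in the FITC channel, but that alone shouldn't hide a brightly outlined ookinete. The fixative does something else, however. It chemically modifies and crosslinks proteins, especially at lysines, and her only means of finding parasites is one monoclonal that needs a particular folded surface. Pfs25 is held together by disulfides, which may preserve the fold, but that won't protect the side chains the antibody touches. Abundance is no help if every copy is altered, and a rodent protocol using another antibody says nothing about this one. I don't know that 32F71 fails after fixation, but it is a serious risk.

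Would her controls tell her? Uninfected guts and the isotype are both meant to be blank, so they would look exactly like a failed stain. She would have forty fixed guts and no way to distinguish absent parasites from invisible ones. Yet the bloodmeal she is throwing away should hold ookinetes that could settle the question.

So she shouldn't budget on fifty, and as written she could well score almost none. I'd have her open three or four mosquitoes at about 22 hours, inside containment, and stain their bloodmeal parasites both unfixed and after her exact fixation and permeabilization. If both are bright, she proceeds at 28 hours, expecting a handful to a few tens. If only the unfixed ones are, she stains the opened sheets before fixing, accepting that she will map exposed ookinetes and may miss those inside cells.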